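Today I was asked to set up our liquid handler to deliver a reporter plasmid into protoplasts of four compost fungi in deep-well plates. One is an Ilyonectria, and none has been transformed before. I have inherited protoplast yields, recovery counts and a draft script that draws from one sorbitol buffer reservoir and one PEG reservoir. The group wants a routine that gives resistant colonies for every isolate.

I need more reservoirs, because a single sugar could sink an isolate entirely. Nor can I choose from recovery counts, since their winner may barely transform. I'll run mannitol, sorbitol and sucrose against 20%, 40% and 60% PEG4000 in triplicate, matching the sugar between buffer and PEG. With cells, DNA and agar fixed, I'll rank by transformants.

Mannitol at 200 g/L is almost saturated, so I'll dissolve it warm and inspect the tips for crystals. It stays in because, with 40% PEG, it can raise Ilyonectria yields dozens of times. Support is limited, and for my other fungi it's only a candidate.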